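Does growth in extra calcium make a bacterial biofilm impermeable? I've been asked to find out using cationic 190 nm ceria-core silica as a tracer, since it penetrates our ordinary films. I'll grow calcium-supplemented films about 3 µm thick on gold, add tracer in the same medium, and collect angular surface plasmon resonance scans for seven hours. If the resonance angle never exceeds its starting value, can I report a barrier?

That claim would rest on a missing increase, in a signal that other things can decrease. Such a negative means little unless a true positive would have looked different over the same interval.

It might not here. Tracer at the base raises the angle, but even penetrable films can show a falling angle for about eight hours, probably because their lowest layer becomes less compact. An open film and a sealed one could both meet my criterion, and I'd credit calcium with protection it doesn't give.

I need the reflectivity at the dip minimum, which responds to penetration sooner. The waveguide feature won't rescue me, as it can be barely visible and then lost. I'll run ordinary and supplemented films, each with a tracer-free control, and inject when angle and minimum reflectivity are steady. From unrescaled scans I'll plot the control-corrected change in that reflectivity. A lasting rise in ordinary films beside a flat trace in supplemented ones would support a barrier, which I'd report once confocal sections showed where the tracer stopped.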